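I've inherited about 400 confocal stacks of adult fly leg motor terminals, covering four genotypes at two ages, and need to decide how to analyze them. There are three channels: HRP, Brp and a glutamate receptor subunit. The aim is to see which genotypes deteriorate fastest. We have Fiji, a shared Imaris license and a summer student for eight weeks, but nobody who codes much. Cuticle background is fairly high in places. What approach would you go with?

I would use one semi-automated Fiji macro, with the student checking every result by eye. The macro recorder and batch processor need very little coding, and you won't be competing for Imaris. Make Brp puncta per terminal your main measure, with HRP volume, HRP fragmentation and the fraction of receptor clusters lacking Brp as secondary ones. Those unopposed clusters are useful because they suggest presynaptic withdrawal. Don't read a stable or larger HRP volume as health, since HRP labels membrane with or without synapses. On flight muscle, aging mutant arbors can grow while losing synaptic markers. Legs may differ, so check whether HRP and Brp change together in yours.

Spend the first week matching stacks to animals and checking the metadata for voxel size, laser settings and staining batch. Keep comparisons to the same leg segment and muscle, and code the filenames so that the student is blind. If settings varied, avoid intensity comparisons.

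Use weeks two and three to develop the method on about 20 stacks spanning all groups, including ugly ones. Draw a rough outline around each terminal and exclude cuticle before any projection. Subtract background, apply a Gaussian blur of about one pixel, and threshold HRP to make a 3D mask. Count Brp within that mask using 3D Objects Counter, or the 3D ImageJ Suite's maxima finder if puncta touch. Detect receptor clusters across the whole outlined region, because an HRP mask would discard the abandoned ones. Compare with hand counts, aiming for agreement within about 10 to 15% in every group, then freeze the settings.

If cuticle still gets through, train Labkit in Fiji by painting examples of nerve and cuticle. Imaris Surfaces and Spots is the better choice if terminals overlap heavily in depth and you can book enough time. At ten minutes per stack, the full run takes two to three weeks, leaving room for reruns. Have the student save a mask overlay for each stack.

Average the results per fly and test the genotype by age interaction in a two-way ANOVA, using log values to compare proportional loss. That interaction tells you which genotypes decline most between your two ages, and separates them from those that simply started with smaller terminals.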